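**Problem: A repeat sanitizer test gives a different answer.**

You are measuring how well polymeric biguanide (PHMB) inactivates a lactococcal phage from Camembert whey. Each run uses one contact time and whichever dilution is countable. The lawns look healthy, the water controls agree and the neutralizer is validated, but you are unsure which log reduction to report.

**Possible cause:** PHMB can clump viable phages, so lost plaques overstate kill. Neutralizer controls miss this because they lack active sanitizer.

**Action:** Retest at 2, 10, 20 and 30 minutes, calculating separate titers from consecutive tenfold dilutions. Erratic rises and falls are the warning. If dilutions repeatedly conflict or titers rebound beyond control variation, record "not quantifiable, aggregation suspected" without averaging. Otherwise, claim only reduced plaque-forming units, since stable clumps go unnoticed.

**Confirmation:** This explanation rests on few observations, so look for intact, clustered particles by electron microscopy.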